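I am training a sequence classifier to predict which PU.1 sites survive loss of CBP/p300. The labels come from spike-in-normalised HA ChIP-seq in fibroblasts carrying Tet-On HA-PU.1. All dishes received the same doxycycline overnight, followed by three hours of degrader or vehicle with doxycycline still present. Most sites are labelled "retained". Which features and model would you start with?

Secure the labels first. Brief CBP/p300 degradation can boost a Tet-driven transgene, so "retained" could mean more PU.1 binding less well, which spike-ins cannot correct. Evidence for this boost is limited, so quantify nuclear HA-PU.1 by immunoblot under both treatments on your schedule. If it differs, vary doxycycline in the degrader dishes until it equals the vehicle level, then repeat the ChIP and relabel. Rescaling by abundance is unreliable because binding need not be linear. Once the labels reflect equal protein, begin with regularised logistic regression on motif scores.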